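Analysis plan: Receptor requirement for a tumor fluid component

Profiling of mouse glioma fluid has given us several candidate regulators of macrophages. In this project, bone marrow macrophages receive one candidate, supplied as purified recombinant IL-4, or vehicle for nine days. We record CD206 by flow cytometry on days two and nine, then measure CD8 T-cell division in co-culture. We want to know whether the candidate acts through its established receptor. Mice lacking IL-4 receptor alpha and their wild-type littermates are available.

We will test the known receptor directly. A long culture calls for an earlier step when the additive is a metabolite that cellular enzymes can turn into another active compound. Kynurenine, which macrophages process to quinolinate, is such a case, and one would first block the enzyme and try to bypass it with the product. IL-4 is a protein that binds its receptor as supplied. It feeds no comparable pathway, so there is no conversion to block.

Cells of both genotypes will receive vehicle or IL-4 in parallel. We will gate on live, single macrophages and average replicate wells, treating the mouse as the experimental unit. The main outcome is each mouse's day-nine CD206-positive percentage with IL-4 minus its value with vehicle. We will report the difference between genotypes with a 95% confidence interval and analyze T-cell division in the same way.

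STAT6 phosphorylation shortly after dosing will confirm that the cytokine is active and that knockout cells cannot respond. A phenotype confined to wild-type cells will be read as receptor dependent.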